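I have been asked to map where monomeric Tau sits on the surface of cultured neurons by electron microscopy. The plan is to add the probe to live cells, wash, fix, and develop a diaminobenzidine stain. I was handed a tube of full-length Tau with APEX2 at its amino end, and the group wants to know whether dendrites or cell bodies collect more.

A rushed reading of blank membranes would say that neither compartment binds Tau, when my probe might simply be unable to attach. Amino-terminal APEX2 can prevent binding with the repeats untouched. Shielding of a nearby binding region is the likely, though unconfirmed, explanation, and a microscope cannot get around it.

I will build the carboxyl-terminal version first. Then I will compare both fusions on a cell line at equal doses around 200 nM, blotting retained protein and subtracting a free APEX2 control. Only a fusion with dose-dependent net binding goes on to imaging.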